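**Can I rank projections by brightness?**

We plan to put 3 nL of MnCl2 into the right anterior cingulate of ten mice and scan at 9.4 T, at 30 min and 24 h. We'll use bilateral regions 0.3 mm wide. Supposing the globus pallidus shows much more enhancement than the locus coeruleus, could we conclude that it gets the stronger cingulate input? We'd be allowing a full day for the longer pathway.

**Best answer**

You're comparing two responses at one finishing time, although each may run on its own schedule. Where responses can dissipate, that penalizes whichever comes first. People rearing insect larvae meet this when one feed heats early and cools while another warms late. A thermometer at harvest won't reveal which got hotter.

Your locus coeruleus is like the early feed. Injection-site signal is almost gone after a day, and this target probably clears manganese faster than it is resupplied. You would understate its enhancement and might mistake a difference in timing for a difference in connection strength.

Although it lies in the brainstem, the locus coeruleus enhances by 6 h and drops by 24 h. The nearer pallidum and substantia nigra rise over that interval, possibly through relays such as the striatum. Path length won't predict this, and your result wouldn't establish stronger input.

Add a pre-injection scan and one at 6 h. From normalized mean intensities, calculate 100 × (S(t)/S(30 min) − 1), then compare 6 h with 24 h in a mixed model, with mouse as a random effect. Report each region's change over time.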